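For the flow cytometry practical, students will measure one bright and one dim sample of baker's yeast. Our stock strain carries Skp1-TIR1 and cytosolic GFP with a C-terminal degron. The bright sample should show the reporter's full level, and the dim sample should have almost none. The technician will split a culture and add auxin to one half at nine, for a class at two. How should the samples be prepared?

1. Keep the stock strain. The fusion's slowness matters for short deadlines, since it needs about three hours to nearly clear this reporter, against two with plain TIR1. This schedule allows five.
2. Leave one half untreated as the bright sample. The fusion preserves the reporter, whereas plain TIR1 would cost about 30% of it without auxin.
3. Give the other half 1 mM NAA at nine, in early log phase on glucose, so that depletion is nearly complete well before class.
4. Run both samples at two as planned, because changing receptor would gain nothing.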